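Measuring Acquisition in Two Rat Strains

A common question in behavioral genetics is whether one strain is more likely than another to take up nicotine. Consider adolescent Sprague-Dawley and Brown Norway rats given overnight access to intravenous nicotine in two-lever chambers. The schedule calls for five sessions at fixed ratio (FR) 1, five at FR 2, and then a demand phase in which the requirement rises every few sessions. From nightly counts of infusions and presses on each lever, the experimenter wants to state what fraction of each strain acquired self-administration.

Two quite different animals can fail at FR 2. One takes no more infusions than a rat receiving saline. The other takes plenty but presses both levers, perhaps because accuracy hardly matters at that price. The second may discriminate once the work increases. Discarding both underestimates acquisition and can inflate a strain difference, so the following procedure, fixed in advance, keeps them apart.

First, run saline animals of each strain at the same time, under the same cues and schedules. Overnight sessions can produce many infusions without drug, which makes a borrowed threshold unreliable.

Second, from the third session onward, average each rat's latest three sessions. It passes discrimination if active presses are at least double inactive presses. It passes intake if infusions exceed its strain's saline mean + t × SD/√n for those sessions. Here SD and n describe the controls, and t gives the upper 95% confidence limit on n − 1 degrees of freedom.

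Third, check catheters after FR 2, exclude those rats whose catheters have failed, and advance rats passing both tests.

Fourth, and most important, advance rats passing intake alone. Any that reach 2:1 within a previously chosen escalation window are late acquirers and contribute demand data. Consumption declines with price, so the intake test no longer applies. Low-intake rats and those that never discriminate are non-acquirers.

Fifth, present three proportions per strain: after FR 1, after FR 2, and with late acquirers added. A shrinking gap may indicate delayed discrimination, although it cannot show that the strains are equivalent.

The evidence base is narrow, and rising price is confounded with age, practice, and drug exposure. Audit the outcome by listing each rat's failed criterion, scoring saline rats on both tests for false positives, comparing demand with and without late acquirers, and comparing intake in all rats and acquirers only. Expect little benefit if the failures all have saline-level intake. When speed of acquisition is the question, use the early classification.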